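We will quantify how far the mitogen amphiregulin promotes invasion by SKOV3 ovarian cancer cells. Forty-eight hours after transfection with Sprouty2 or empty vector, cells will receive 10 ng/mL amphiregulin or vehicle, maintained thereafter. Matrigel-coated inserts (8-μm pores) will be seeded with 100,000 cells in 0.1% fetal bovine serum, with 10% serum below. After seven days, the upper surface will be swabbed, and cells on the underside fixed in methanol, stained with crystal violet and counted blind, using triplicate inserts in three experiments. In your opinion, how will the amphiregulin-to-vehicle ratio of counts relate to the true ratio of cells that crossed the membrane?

The ratio of counts will probably overstate the true ratio of cells that crossed, because the underside will hold both the invaders and their descendants.

Extra division would matter little in an overnight assay, but this one lasts seven days. SKOV3 cells double roughly every one and a half to two days, so early arrivals have time for three or four divisions in the serum-containing lower medium. Amphiregulin is a mitogen, is present throughout and is given to only one side of the comparison. As a rough illustration, a 15% faster growth rate over four doublings would give about 1.5 times as many cells from identical numbers crossing. Any earlier arrival also buys more time to divide. Serum may blunt the growth advantage, and a confluent underside would compress the ratio, so the size of the error cannot be predicted.

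Blinding and replication will not remove this bias. The Sprouty2 comparison is affected too, since Sprouty2 modulates the EGFR and ERK signalling that drives growth as well as movement.

I would shorten the assay to about 24 hours, which also better preserves the serum gradient, and measure cell number in parallel wells under matching treatments. If longer is needed, arrest division in every group with a mitomycin C pretreatment checked to preserve viability. As designed, a higher count could not be attributed to invasion alone.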